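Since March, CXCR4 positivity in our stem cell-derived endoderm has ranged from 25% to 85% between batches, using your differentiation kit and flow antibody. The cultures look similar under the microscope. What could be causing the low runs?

The likeliest cause is the state of the cells at induction, since small differences can shift endoderm yield without changing morphology. In order, I would check:

- Starting density and quality. Seed counted single cells, fix the time to induction, and use cultures over 90% OCT4 positive. Compare half, one and 1.5 times the recommended density.
- Reagent activity. Activin and Wnt signalling are sensitive to dose and timing. Check whether low runs follow a kit lot, matrix lot or older medium, especially anything new in March. Use single-use supplement aliquots and feed at consistent times.
- Harvest and staining. Overdigestion, internalisation and fixation can all reduce CXCR4 signal. Use brief Accutase treatment, stain cold and unfixed, and exclude dead cells.
- Drift in the line. If yield falls with passage number, thaw an earlier vial and check the karyotype.

The quickest way to separate these is to stain a parallel well for SOX17 and FOXA2. If most cells are double positive despite low CXCR4, fix the harvest and staining. If those markers are also low, differentiation is at fault.

For the next run, try the three densities with fresh reagents, and freeze cells from a good batch as a staining reference. If all three are poor, compare an early-passage vial with your current cells using a different kit lot.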